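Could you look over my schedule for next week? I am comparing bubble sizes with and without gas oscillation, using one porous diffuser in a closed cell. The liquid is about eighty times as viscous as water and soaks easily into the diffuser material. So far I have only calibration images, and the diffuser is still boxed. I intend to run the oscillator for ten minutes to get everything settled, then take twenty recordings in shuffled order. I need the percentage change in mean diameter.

In a viscous, wetting liquid, steady-flow bubble size can depend on whether the diffuser has already experienced oscillation. Afterward, expect bubbles roughly 25–45% smaller, probably because reverse pulses wet and narrow the pores. That can persist for half an hour or until drying, so both your warm-up and your shuffling would make the oscillator look weaker.

1. Install the diffuser clean and dry, and set up on steady gas. Isolate the cell whenever you tune the oscillator.
2. Once size settles, take all ten steady recordings, spanning as long as the oscillatory ones will.
3. Switch over, match mean outlet flow, let size settle and take the other ten.
4. Report 100 × (1 − O/S), where S and O are the steady and oscillatory number-mean diameters. Check that S − O clearly exceeds extrapolated baseline drift.
5. Before an independent repeat, drain, clean and dry everything, then confirm that the first baseline returns.

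The evidence is narrow, and sealing may strengthen the effect. To check your cell, finish with steady recordings for an hour, analyzed separately.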